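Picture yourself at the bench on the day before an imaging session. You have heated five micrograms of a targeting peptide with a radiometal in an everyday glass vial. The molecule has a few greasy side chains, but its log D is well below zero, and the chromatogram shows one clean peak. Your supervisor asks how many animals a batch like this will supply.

Before answering, empty the vial and assay both vial and liquid. Those side chains can leave over four fifths of your tracer on the glass, where chromatography never looks. That figure is loosely established, so calculate your own recovery: decay-corrected withdrawn activity over starting activity. Multiply your expected supply by it. If recovery is poor, use silanized glass with modestly more peptide, perhaps fifteen micrograms, and measure again. Will the carrier spoil your images? It need not, because tumor uptake can peak at intermediate molar activity. Confirm that by biodistribution.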